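Whatever you detect by binding can hide from you, if the place where you bind it is covered or changed. Vaccine researchers meet this when they stain cells for HIV envelope protein. A neighbouring sugar can fend off the antibody, so that a well-made protein looks scarce. They get a truer measure by aiming at another part of it.

Protein purifiers see something similar. They add a histidine tag so that nickel resin will catch their protein, but with a positively charged peptide attached, much of it can escape. A concealed tag is only one possible explanation. Still, in both cases, little binding doesn't mean little protein.

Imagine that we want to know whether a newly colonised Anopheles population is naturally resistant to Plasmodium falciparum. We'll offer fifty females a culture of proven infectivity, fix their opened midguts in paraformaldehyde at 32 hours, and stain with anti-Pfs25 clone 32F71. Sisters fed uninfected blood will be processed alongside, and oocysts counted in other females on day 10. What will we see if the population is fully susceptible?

Notice that the early measurement has only one way of recognising its target, and a reactive chemical gets there first. Modified sites can drop out of a count just as covered ones do. Pfs25 is our envelope protein, and fixation probably does the damage that the sugar did, though by changing the epitope's shape.

Expect empty early guts followed by plenty of oocysts. Without day 10, we might call these mosquitoes resistant. Clone 32F71 apparently doesn't recognise paraformaldehyde-fixed ookinetes, and the uninfected sisters can't disclose that, having nothing to miss.

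So move the early count to 56–62 hours and leave the guts whole and unfixed. Stain in PBS without detergent, titrating the antibody from a 30-minute room-temperature incubation, and image promptly within containment. To see invasion itself, use Giemsa-stained serial sections at 28–32 hours.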